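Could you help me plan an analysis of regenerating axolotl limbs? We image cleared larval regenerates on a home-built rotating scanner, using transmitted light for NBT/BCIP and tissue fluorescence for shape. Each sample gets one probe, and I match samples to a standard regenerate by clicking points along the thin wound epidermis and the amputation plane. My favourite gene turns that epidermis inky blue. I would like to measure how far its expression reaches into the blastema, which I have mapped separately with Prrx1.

Change the detection of your gene before you measure anything. An inky epidermis blocks the fluorescence you use for shape, so you cannot see the layer you are trying to click. You might suppose that clicking below it would throw the signal outside the standard and leave a gap. In practice, expect it to spread into the blastema, giving you an apparent depth of expression even if the gene is purely epidermal.

Start new samples with a peroxidase-linked antibody and fluorescent tyramide, and skip glutaraldehyde because it raises background. For Prrx1, scan several development times and pick one that leaves no dark holes in the shape channel.

Prepare an unstained standard at the same stage of regeneration. Here you want autofluorescence, so fix it in 4% paraformaldehyde containing 0.2% glutaraldehyde.

Put your points on the epidermis, around the amputation plane and at fixed fractions along each axis. Calculate a thin-plate spline from those points, confirm that the shapes agree, and reuse it for the probe channel.

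Collect roughly four or more regenerates per probe. Use the median at each voxel for a conservative boundary, or the mean for fuller coverage that leans toward heavily stained samples. Adding animals will not cure a bias they all carry.

Then put a strictly epidermal marker through the same process beside Prrx1. However far it appears to penetrate is your working error, and similar penetration by your gene tells you nothing either way. Please do run this control, as the case for tyramide rests on little evidence and I cannot give you an error for your scanner.

Finally, cut sections or double-label one regenerate to determine which layer expresses the gene. Warping will not settle that reliably with either stain. Your existing scans are still useful for showing its general distribution.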